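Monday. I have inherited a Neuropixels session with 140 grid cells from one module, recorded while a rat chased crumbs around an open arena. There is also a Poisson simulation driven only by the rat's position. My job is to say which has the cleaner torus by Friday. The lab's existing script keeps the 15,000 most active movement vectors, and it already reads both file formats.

If I simply run it, I favor the rat. Recorded tori show best at high activity and mostly vanish in random samples. Switching to random times would just favor the simulation, which behaves the other way round. So I need both selections, equally sized and identically processed, on both datasets. I also need an oscillating simulation, made by multiplying all rates by the same rectified cosine sum, with mean one and frequencies from our spike spectra. That should track the recording. Friday's main figure gets all six combinations, with any change of winner stated plainly.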